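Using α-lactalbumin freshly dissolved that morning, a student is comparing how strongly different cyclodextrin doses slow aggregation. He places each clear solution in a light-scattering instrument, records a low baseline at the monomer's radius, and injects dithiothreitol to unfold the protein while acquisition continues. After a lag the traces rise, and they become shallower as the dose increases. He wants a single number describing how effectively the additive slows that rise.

Scattering increases as molecules cluster, so its slope tracks ongoing aggregation. When damage precedes recording, as in freezing, a shallow slope can conceal protein that has already precipitated. Here the protein starts as monomer and is stressed under observation, so ordinary rate analysis applies.

Let v be the early slope after the lag, and v₀ its additive-free value. If the ratio of suppressed to remaining rate varies with dose L as (L/L₅₀)^h, rearranging gives v/v₀ = 1/[1 + (L/L₅₀)^h]. He should fit the steepness h and report L₅₀, the rate-halving dose.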